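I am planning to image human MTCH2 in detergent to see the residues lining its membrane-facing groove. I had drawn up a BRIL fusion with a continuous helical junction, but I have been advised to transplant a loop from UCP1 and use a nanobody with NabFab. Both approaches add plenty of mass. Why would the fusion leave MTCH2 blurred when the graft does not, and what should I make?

In MTCH2, a designed fusion gives sharp BRIL and an unbuildable target, whereas the graft gives maps of roughly 3–4 Å. The likely reason is that BRIL moves relative to MTCH2, so aligning on it smears the target, while the nanobody grips more firmly. Alternatively, the graft and binder steady MTCH2 itself, and processing may contribute too. Your construct is the same under each explanation.

Replace residues 203–222 with UCP1 residues 198–218 and add L199V, A200Y and T226A. Adapt nanobody pMb65 for NabFab by deleting its first three residues and introducing V5R, A17P, P27A, K89E, Q123K and Q126P.

Solubilize the chimera in 2% undecyl maltoside and purify it in 0.07%. Incubate chimera, nanobody, NabFab and anti-Fab nanobody overnight at 4°C in a 1:1.5:2:2.5 molar ratio. Isolate the complex by size exclusion and freeze at 3.4–5.9 mg/ml.

Finish with global CTF refinement, reference-based motion correction, nonuniform refinement and local refinement masked on MTCH2. Order the chimera in place of the fusion, and build your groove from that locally refined map.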